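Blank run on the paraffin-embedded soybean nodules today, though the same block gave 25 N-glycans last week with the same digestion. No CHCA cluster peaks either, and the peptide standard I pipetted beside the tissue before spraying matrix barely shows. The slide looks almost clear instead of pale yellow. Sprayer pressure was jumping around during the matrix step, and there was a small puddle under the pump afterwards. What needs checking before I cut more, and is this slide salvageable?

Most likely the sprayer leaked and very little matrix reached the slide. A failed digestion wouldn't remove the CHCA clusters or peptide signal. The slide is probably salvageable, since the released glycans should still be in place. Keep it dry, don't wash or redigest it, and hold off cutting more.

With the pump stopped and depressurised, check these in order:

- Look for a loose or cracked fitting, open purge valve or leaking pump seal above the puddle. Dry everything, then run solvent and locate the leak with a tissue.
- Check the reservoir and purge the line, since trapped air makes pressure jump.
- If pressure runs high, flush with matrix solvent to clear any CHCA blockage, which could have forced the leak.

Once pressure is steady, confirm the flow by collecting solvent for a few minutes, check the gas and nozzle temperature, and coat a spare slide. It should turn evenly pale yellow and give CHCA peaks.

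Then respray your sample with the usual method and test the peptide spot and a tissue edge. If today's run left ablation marks, offset the raster or accept some signal loss.

If a well-coated slide stays blank, try hand-spotted standard and matrix to check the instrument. If only the glycans are missing, the enzyme spray may have failed too, and you'll want a fresh section.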